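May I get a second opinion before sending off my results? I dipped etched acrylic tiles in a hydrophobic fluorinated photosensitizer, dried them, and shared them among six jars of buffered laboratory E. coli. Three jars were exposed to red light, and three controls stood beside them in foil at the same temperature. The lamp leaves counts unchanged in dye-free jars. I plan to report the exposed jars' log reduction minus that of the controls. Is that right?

Yes, go ahead. Trouble comes when the control uses uncoated tiles, since rough acrylic can remove many cells that a fluorinated surface would leave suspended. Subtracting that loss understates killing. All six of your jars contain dipped tiles, so your controls already measure the background on the correct surface, and the lamp alone adds nothing.

Calculate log10(initial count / final count) for each jar, subtract the foil group's mean from the exposed group's mean, and give a confidence interval. You need no further correction for the acrylic.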